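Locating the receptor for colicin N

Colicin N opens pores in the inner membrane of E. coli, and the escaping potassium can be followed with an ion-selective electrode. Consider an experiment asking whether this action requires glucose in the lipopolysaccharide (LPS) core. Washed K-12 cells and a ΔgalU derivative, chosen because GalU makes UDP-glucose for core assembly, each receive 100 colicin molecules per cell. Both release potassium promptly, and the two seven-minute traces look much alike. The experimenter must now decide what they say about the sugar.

A hasty report would wrongly declare glucose dispensable. Deleting a precursor supplier can be leaky, whereas deleting the transferase prevents attachment. With about a million LPS molecules per cell, even a hypothetical 1% remainder would outnumber this dose a hundredfold. That explanation is plausible but needs checking, so examine the mutant's LPS. Repeat the recordings with the transferase deletions ΔwaaG and ΔwaaF, expecting neither to respond. Accept each as a negative control only if its efflux matches its untreated trace at your dose and duration, because growth assays can misrank mutants in either direction.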